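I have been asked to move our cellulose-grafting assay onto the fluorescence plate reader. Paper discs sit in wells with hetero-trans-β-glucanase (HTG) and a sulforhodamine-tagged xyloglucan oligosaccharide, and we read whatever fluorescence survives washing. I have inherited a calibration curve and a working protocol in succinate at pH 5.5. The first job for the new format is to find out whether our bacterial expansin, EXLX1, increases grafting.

I will lay out the very first plate at pH 4.5, 5.5, 6.0 and 6.8, with three expansin wells and three matched-buffer wells at each. The inherited protocol uses HTG's optimum, where help from EXLX1 can disappear even though it is clear on either side. A different detector will not recover an effect that is absent from the reaction.

Protein stocks bring their own buffers, so I should measure pH in larger mock mixtures. A pilot must confirm linear grafting in all four conditions. I will also read every washed disc in one common buffer, so that reaction pH cannot affect the dye's brightness.

After subtracting inactivated-enzyme wells, I will calculate two numbers per pH: the expansin rate divided by the control rate, and the expansin rate minus the control rate. Dim controls can make ratios look impressive.

Wherever a gain appears, it should grow with expansin dose and withstand excess bovine serum albumin. Support for this pH pattern is limited to unpurified proteins in vitro, so my own plate must locate the peak.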